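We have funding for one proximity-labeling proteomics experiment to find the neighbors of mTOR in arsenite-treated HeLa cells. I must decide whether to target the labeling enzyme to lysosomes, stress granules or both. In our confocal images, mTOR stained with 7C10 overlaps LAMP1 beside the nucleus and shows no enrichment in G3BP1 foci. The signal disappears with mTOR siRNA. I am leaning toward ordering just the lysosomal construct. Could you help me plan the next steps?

Hold the order, because those images cannot rule out granules. Clone 7C10 reveals the lysosomal population and can overlook mTOR in granules. Your siRNA result confirms the signal you see but says nothing about protein the antibody fails to stain.

First, prepare matched coverslips with and without 0.5 mM arsenite for an hour. In each condition, stain one with 7C10 and LAMP1, and another with G3BP1 and a granule-detecting mTOR antibody such as Santa Cruz sc-1549-R. These mTOR antibodies are both rabbit, so a secondary could not distinguish them on one coverslip.

Next, stain a further pair for Raptor with each marker. Expect it to shift into granules, meaning that a lysosome-only design could miss the surroundings of mTORC1 components.

Then measure each stain's enrichment over local cytoplasm within the marker masks. Do not rank the compartments by which antibody is brighter.

Finally, repeat your siRNA control with the new antibody, since the selectivity rests on qualitative observations and cross-reaction remains possible. If granule enrichment is present and falls with knockdown, order both constructs.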